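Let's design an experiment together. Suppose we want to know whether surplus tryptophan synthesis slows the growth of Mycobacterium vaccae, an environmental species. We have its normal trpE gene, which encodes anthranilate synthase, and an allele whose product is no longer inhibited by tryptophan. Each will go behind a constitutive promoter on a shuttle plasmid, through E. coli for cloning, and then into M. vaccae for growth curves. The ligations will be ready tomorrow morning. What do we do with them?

Hold most of each ligation back, and transform one batch of E. coli with small portions of wild-type, mutant and vector-only reactions. Here's why. In DH5α, feedback-resistant mycobacterial trpE Ser67Ala and His170Asn consistently fail to clone behind pMV262's constitutive hsp60 promoter, although wild type clones. Electroporating those ligations straight into Mycobacterium bovis BCG works. Neither outcome is established for our construct, so compare counts, check orientation, and sequence promoter and insert. Intact mutants mean we carry on. If wild type fails too, we troubleshoot ligation and cells. If only wild type succeeds, we first try electroporating the reserved mutant ligation into M. vaccae.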